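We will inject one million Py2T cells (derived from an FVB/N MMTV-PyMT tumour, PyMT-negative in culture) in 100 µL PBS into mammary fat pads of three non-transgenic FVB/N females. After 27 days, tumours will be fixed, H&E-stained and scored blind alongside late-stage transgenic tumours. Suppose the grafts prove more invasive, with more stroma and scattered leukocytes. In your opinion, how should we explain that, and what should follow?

Your two tumour types share a strain background, but their hosts differ in prior exposure to PyMT. Transgenic mice have some tolerance to it, whereas your recipients do not, so re-expression could attract leukocytes specifically to the grafts. To explain your result, though, the silent transgene would have to reactivate and provoke enough immunity to remodel the tumour. PyMT-expressing tumours grow readily in ordinary FVB/N mice, and scattered leukocytes are normal in mammary tumours. Dense lymphocytic infiltration with regression would be more suggestive. This is an unlikely main cause, and a PyMT stain with transgenic tumour as the positive control would check it easily.

The tumours also differ in their history. One arises gradually within ducts, while the other starts as a bolus of culture-selected cells placed directly in stroma. Injection causes a wound and bypasses the basement membrane, which could contribute to fibrosis and irregular margins. A small needle injury is less likely to explain widespread invasion 27 days later, but your conclusion should describe the grafted line and not assume that its parent tumour behaved the same way.

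Finally, H&E cannot reliably distinguish host fibroblasts from carcinoma cells that have become spindle-shaped. Some of the extra stroma could therefore be tumour, which would change its interpretation while supporting the invasive phenotype.

I would take the result as showing that Py2T forms invasive, stroma-rich tumours in syngeneic hosts. The likeliest explanation is a selected, plastic cell population responding to fat pad signals such as TGFβ, with partial epithelial-to-mesenchymal transition and ordinary recruitment of host cells. Follow up with lineage-labelled cells co-stained for E-cadherin, cytokeratin and vimentin, using nude or label-tolerant hosts if the label is immunogenic. Add CD45, CD3 and F4/80 stains to your existing sections, and graft freshly dissociated transgenic tumour cells in parallel to separate the line's properties from the effects of transplantation.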